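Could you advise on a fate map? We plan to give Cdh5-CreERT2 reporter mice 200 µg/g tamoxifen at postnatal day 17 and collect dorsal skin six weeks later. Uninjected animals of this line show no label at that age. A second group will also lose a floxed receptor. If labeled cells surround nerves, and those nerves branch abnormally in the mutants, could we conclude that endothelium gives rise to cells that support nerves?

Most reviewers would ask about recombination without tamoxifen, but your unlabeled, uninjected animals answer that. I am more concerned that one gene's activity is your only evidence of what the cells were at the outset. Markers are often shared with lineages that their validation never covered, and those lineages then get recorded under the wrong name. In sex-reversing mouse gonads, the usual staining rule for ovarian granulosa cells also admits a separate supporting-like population, exaggerating how much ovarian differentiation has occurred.

Your pulse will likewise mark more than endothelium. Perineurial cells, which form the nerve sheath, express VE-cadherin and recombine under this very regimen. You could mistake cells that were there all along for descendants of vessels. Abnormal branching wouldn't rescue the argument, because receptor loss within perineurium can alter branching itself.

Add a harvest shortly after induction. Stain thick sections for CD31 and neurofilament, and examine single confocal planes through bundles of more than five fibers. Expect labeled, CD31-negative sleeves to be present already. Then sort on the reporter and check whether perineurial cells express your receptor and lose it. For now, the mutant phenotype would implicate only Cdh5-expressing cells. Use Krt19-CreERT to test the sheath's role, and make any claim of endothelial origin or action with a driver shown to leave perineurium unlabeled at induction.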